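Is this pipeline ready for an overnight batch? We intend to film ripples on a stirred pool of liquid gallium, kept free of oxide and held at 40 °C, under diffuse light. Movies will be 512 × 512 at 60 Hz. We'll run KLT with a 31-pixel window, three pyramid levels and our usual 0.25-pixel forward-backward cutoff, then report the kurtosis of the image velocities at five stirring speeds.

Consider what will be in each window. A clean liquid surface has no lasting landmarks, only similar shapes that deform as they travel. When software matches small pieces of a scene like that, it can probably mistake one shape for another, and a long search range offers more wrong candidates. Each mistake is recorded as a sudden large movement.

For you, the candidates are neighbouring highlights on the metal, and the coarse pyramid levels supply the range. Kurtosis is very sensitive to rare large values, so you could report intermittent bursts that the gallium never made. Meanwhile, deformation may keep even good tracks from retracing their steps to within a quarter of a pixel.

For gallium this is a suspicion. On rippling water, the default settings can give large false jumps, and your cutoff can discard most trajectories. The working recipe there, tuned only qualitatively, is a much bigger window, a single level and a loose cutoff: BlockSize [129 129], NumPyramidLevels 1 and MaxBidirectionalError 8.

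Before launching the batch, try that on a short clip, alongside windows of 31 and 65 pixels. Play the tracks over the movie, look for lone spikes in velocity, and note what fraction survive. If gallium behaves like water, spikes should become rarer with the large window. Use 129 unless a smaller size is just as clean.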